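How can a protein selected on cells fail to bind cells? According to my reading, cultures deposit matrix around themselves, and antibody-like proteins that stick there are recovered with the true binders. Testing matrix alone reveals them. More generally, a sample can include its target's surroundings while bearing only the target's name.

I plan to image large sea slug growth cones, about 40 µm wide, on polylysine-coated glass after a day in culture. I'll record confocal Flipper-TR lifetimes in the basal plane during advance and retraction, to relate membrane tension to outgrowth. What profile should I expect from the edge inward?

My profile begins at a junction between surfaces, so its first points may describe both. Adhered membrane is my intended target, and free upper membrane is my matrix. In migrating cells on glass the latter reads about 0.25 ns higher, probably causing their 1–2 µm high-lifetime rim. I therefore suspect that even retracting cones will read high at the edge, which I could misread as tension from outgrowth.

Any protrusion-driven gradient should instead be a roughly straight decline over some 10 µm. I'll discard the outer 2–3 µm and fit out to 10 µm. Because thin cones may mix both membranes farther in, I'll fit retracting edges identically, and attribute the slope to advance only if theirs is near zero.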